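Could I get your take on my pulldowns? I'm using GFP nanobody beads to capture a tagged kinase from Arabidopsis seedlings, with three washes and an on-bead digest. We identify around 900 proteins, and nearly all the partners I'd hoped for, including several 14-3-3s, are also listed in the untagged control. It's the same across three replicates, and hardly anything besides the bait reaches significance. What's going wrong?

Most likely, background binding is swamping a modest real enrichment. Finding 900 proteins is normal for on-bead digests, and abundant 14-3-3s routinely appear in controls, so what matters is their intensity ratio.

Start with the data you have. Plot fold changes and individual replicate intensities for the bait and expected partners. If partners are consistently higher with the bait but miss significance, the problem is analysis or power. Check whether control values are measured, matched between runs or imputed, require values in all three replicates of at least one group, and test with limma or SAINTexpress. Check also that normalisation centres the background near zero log fold change.

If the bait is among the strongest proteins but partners are equally intense in both samples, reduce the background. Clear the lysate at 20,000 g twice, use only 10 to 25 µL of slurry, and bind for 30 to 60 minutes. Wash four or five times with 150 mM NaCl and 0.1 to 0.2% NP-40, then three times without detergent. Move the beads to a fresh tube for the last wash, since protein stuck to the plastic gets digested too. A GFP-only line with similar expression and localisation is also a better control.

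If the bait is significant but weak, capture is limiting. Blot input, pellet, unbound and bead fractions for GFP, looking for poor extraction or cleaved free GFP. Use more tissue, around 2 to 5 g, and 0.5 to 1% detergent if the kinase is membrane-associated.

If cleaner pulldowns still show no enrichment, the complexes are probably absent or falling apart. Most 14-3-3 binding requires phosphorylation, so include phosphatase inhibitors, work quickly in the cold, and harvest after the relevant stimulus. I'd include those precautions next time anyway, along with a fourth replicate. Should that fail, try 1% formaldehyde crosslinking by vacuum infiltration or TurboID, both better suited to transient kinase interactions.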